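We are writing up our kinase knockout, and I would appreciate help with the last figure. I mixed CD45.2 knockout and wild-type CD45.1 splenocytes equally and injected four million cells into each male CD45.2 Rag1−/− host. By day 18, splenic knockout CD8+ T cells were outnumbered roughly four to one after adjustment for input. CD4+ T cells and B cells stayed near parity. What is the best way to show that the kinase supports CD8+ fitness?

A figure made now would credit the kinase with a gap that the donor strains alone could create. With no knockout involved, CD45.1 CD8+ cells can gain a two- to tenfold lead in these recipients while CD4+ and B cells sit at parity. Your fourfold gap falls inside that range. The range rests on little evidence, so establish it in your colony.

1. In each new experiment, compete one CD45.1 preparation against knockout cells in one group and against wild-type CD45.2 littermate cells in another. Keep male hosts, four million cells and day 18 throughout, and match donor sex.
2. Express each mouse's result, lineage by lineage, as L = log2[(final CD45.2/CD45.1)/(initial CD45.2/CD45.1)].
3. Plot both groups. Report mean knockout L minus mean littermate L with its confidence interval, blocking on experiment.
4. If the knockout falls clearly below the littermates, reverse the markers and confirm that the disadvantage stays with the knockout.

The littermate group matters most. If you must submit without it, state that the kinase and the congenic background remain indistinguishable explanations.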